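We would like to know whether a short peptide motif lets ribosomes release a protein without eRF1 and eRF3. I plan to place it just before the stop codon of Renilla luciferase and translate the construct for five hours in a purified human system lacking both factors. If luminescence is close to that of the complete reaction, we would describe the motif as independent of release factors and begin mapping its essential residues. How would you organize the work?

Your plan has no ordinary stop codon tested in the same mixture, and the claim rests on that control. In reactions lasting hours, ordinary luciferase keeps most of its activity without eRF1 and eRF3, although some product shifts into slower, RNase-resistant bands. A motif that does nothing could therefore pass your test.

Make N-terminally tagged reporters with and without the motif. Translate each with and without the release factors, and split every reaction between luminescence and a Western blot. Labs report differing outcomes, so let your own motif-free control determine the readout. Choose a gel that resolves extension to the next in-frame stop or transcript end, allowing 0.11 kDa per codon, and search the whole lane for faint bands.

If omission changes neither the control's activity nor its size, measure peptide release directly and test for contamination before making any claim. If the control loses most of its activity, compare the constructs by activity. If it stays bright but shifts, compare them by the shift. Start mapping residues only if the motif escapes the defect that the control shows.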